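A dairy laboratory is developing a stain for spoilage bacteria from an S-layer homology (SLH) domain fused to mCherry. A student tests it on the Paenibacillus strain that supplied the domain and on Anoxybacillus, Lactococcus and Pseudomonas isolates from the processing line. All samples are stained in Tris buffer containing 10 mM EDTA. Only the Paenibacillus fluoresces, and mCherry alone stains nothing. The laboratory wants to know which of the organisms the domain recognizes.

**1. A quick report would call three isolates non-binders when any of them might bind. Why?**

All three were examined only in EDTA, which releases lipopolysaccharide and disrupts S-layers. While opening the way to the wall, it may remove the very material the probe binds. Even Pseudomonas cannot be dismissed for lacking the usual peptidoglycan-anchored ligand, since an SLH domain can label an intact Gram-negative surface. The three isolates are unresolved.

**2. What experiment should the student do?**

Above all, she should divide every culture, expected negatives included, and keep one half free of EDTA. She can start with washed exponential-phase cells and about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to the other half. After one hour at 37°C, she washes twice and scores only cells that look intact by phase contrast, because debris can take up probe.

Surprising positives are checked against mCherry alone and a binding-site mutant, such as the conserved motif arginine changed to alanine. She must first confirm that this mutant fails to stain Paenibacillus.

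**3. How should she read each pair?**

Signal only in the untreated half is EDTA-sensitive binding, and that isolate counts as recognized. Signal in both fits an anchored ligand, although the ligands could differ. A brighter treated half suggests masked or occupied sites. Only two dark halves support reporting no detectable binding to that strain.

Where signal is lost, she can pretreat with EDTA, wash, restore divalent cations and then stain. Recovery favors a cation requirement, while continued darkness favors ligand loss. The evidence for such losses is limited and qualitative, and the surface ligands are unidentified, so her own pairs must show whether this stain is affected.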